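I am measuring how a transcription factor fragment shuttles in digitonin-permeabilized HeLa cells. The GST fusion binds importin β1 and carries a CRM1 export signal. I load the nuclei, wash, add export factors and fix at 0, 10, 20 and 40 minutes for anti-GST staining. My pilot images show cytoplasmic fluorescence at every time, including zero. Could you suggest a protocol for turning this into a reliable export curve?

The standard choice is detergent-free buffer to protect the envelope, but it lets cargo adhere to cytoplasmic remnants, where it resembles exported protein. Your signal at time zero suggests this. Put 0.01% Triton X-100 in both reactions. That is below its critical micelle concentration and can reduce adhesion without opening nuclei.

1. Load for an hour at room temperature with 1 µM fusion, 1 µM importin β1, 1 µM NTF2, 2 µM Ran, an energy-regenerating system and Triton.
2. Wash, then add 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1, energy and Triton.
3. Fix at your chosen times. Plot nuclear GST intensity divided by DNA intensity for at least 30 cells each.

The benefit has not been quantified, so image unblocked and 1% BSA samples alongside. Verify that nuclei retain cargo without export factors and exclude a similarly sized dextran. After the entire time course, detergent-free PARP staining should be negative, with 0.25% Triton providing a positive control. Keep the trace detergent if it gives the cleanest images and passes these checks. Should it cause leakage, reduce it or substitute 1% BSA.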